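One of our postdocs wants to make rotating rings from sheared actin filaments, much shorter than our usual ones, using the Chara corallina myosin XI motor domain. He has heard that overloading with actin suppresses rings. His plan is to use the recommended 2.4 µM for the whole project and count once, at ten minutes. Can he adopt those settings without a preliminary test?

A hasty negative could blame short filaments for what is really unsuitable loading or timing. With the usual filaments, excess actin encourages streams and makes rings fewer and two to three times slower to appear, but the settings that avoid this need rechecking when length changes.

He should first compare 1, 2.4 and 7 µM sheared actin, perfused identically over the same myosin preparation. He should determine each density, tally rings over several fields at 10, 25 and 45 minutes, and shift the project's loading towards the most productive condition.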